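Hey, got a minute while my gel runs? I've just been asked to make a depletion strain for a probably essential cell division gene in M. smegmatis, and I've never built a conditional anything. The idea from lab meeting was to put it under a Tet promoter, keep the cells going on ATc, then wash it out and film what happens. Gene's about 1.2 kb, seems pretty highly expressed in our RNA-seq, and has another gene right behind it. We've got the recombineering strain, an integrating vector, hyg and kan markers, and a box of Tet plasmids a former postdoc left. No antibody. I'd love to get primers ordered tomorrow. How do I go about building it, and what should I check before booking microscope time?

I'd integrate a Tet-controlled copy first, then delete the native gene with ATc present. Sequence the postdoc's plasmids now, since washout needs ordinary TetR, and reverse TetR does the opposite.

- Clone the gene with a ribosome binding site into the kan integrating vector with the Tet promoter and tetR. Integrate it into the recombineering strain, but check markers first: pJV53 is also kan, so you may need a third, such as zeocin.
- Order primers for the insert, roughly 500 bp deletion flanks, and junction checks outside those flanks. Preserve the downstream gene's start and ribosome binding site.
- Replace the native gene with hyg, keeping about 50 ng/mL ATc in recovery medium and plates, protected from light. A loxP or dif cassette lets you unmark it in frame, limiting polarity.

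Before booking, confirm both junctions and loss of the native allele, then spot several clones with and without ATc. Find the lowest dose giving normal cell length, wash three times, and sample every three hours for 12 hours and again at 24, since abundant protein takes generations to dilute. RT-qPCR both genes, and check that a constitutive copy of yours rescues the phenotype. A FLAG tag can replace the antibody.

If you can't recover the deletion, retry with the same construct lacking tetR, since even extra ATc may not fully lift repression. Success there suggests the induced copy wasn't making enough protein. If the promoter is too weak or leaky, use CRISPRi, though it will also repress a cotranscribed neighbour. Freeze stocks early, because escape mutants take over quickly.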